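Misting an agar plate with oil is meant to reveal which bacterial colony has the most surfactant activity, by the width of its halo. However, width also depends on travel. A strain with very active extract can rank lower, probably because its poorly soluble peptides stay close to home.

Asking listeners whether a tone goes up or down is meant to test their sense of pitch movement. Their answers also follow overall height, so high falling tones attract the answer "up". In each assay, a bystander trait moves the result.

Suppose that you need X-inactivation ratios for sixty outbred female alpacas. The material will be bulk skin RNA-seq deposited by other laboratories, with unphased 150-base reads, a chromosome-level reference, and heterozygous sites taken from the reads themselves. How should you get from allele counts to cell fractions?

The X ratio is your halo, and the bystander to suspect, like mobility or pitch height, is sample-wide allelic imbalance. It would overstate skew. Some public livestock samples show it, for reasons not established, and alpacas need checking. A hearing test can be redesigned with matched pitch ranges, whereas deposited samples have to be screened. Neither reference-bias filtering nor a tight fit along the whole X proves skew, so proceed as follows.

1. Correct mapping bias, require ten reads per allele, and remove pseudoautosomal and escape regions.
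2. Fit the folded allelic fractions of at least ten X-linked SNPs.
3. Apply the identical pipeline to each sample's two autosomes nearest the X in size.
4. Verify that the usual baseline of 0.50–0.60 holds in alpacas.
5. Exclude samples with either autosome at 0.60 or more before reporting cell fractions.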